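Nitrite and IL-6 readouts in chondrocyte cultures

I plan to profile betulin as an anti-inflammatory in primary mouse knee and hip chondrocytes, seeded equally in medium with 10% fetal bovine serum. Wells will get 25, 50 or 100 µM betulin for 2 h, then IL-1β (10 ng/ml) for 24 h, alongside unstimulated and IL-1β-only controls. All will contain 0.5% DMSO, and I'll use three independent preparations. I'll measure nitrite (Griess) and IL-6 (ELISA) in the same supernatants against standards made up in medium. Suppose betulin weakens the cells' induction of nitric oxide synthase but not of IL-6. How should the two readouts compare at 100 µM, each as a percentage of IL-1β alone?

I start with what each assay reports. Nitrite accumulates from the nitric oxide made by the induced synthase, which mouse chondrocytes express strongly after IL-1β, while IL-6 accumulates as a separately secreted protein. Betulin is present before induction starts, so weaker induction should show across the whole collection period. Standards in medium account for background colour and nitrite, and the DMSO is matched.

My main concern is that 100 µM betulin could damage the cells, lowering both mediators and imitating an anti-inflammatory effect. But betulin is very hydrophobic and poorly soluble, so in 10% serum its free concentration should be far below the nominal dose, and I would expect modest cell loss at most over 26 hours. Both readouts also come from the same cells. Losing a fifth of them, for illustration, would turn 50% nitrite and 100% IL-6 into roughly 40% and 80%, preserving their ratio. It would take severe, early killing to push both towards baseline and hide the difference, which seems unlikely here.

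I also wonder whether less nitric oxide could itself change IL-6 release. Such feedback is possible, but it would have to lower IL-6 about as much as nitrite to erase the gap. IL-1β at 10 ng/ml drives IL-6 strongly and directly, so I would expect only a small secondary shift.

On your supposition, I therefore expect nitrite at 100 µM to be clearly below 100% of IL-1β alone, with IL-6 staying near 100%. The size of the nitrite fall depends on how strongly induction is weakened, with the unstimulated level as its approximate floor. Preserved IL-6 in the same supernatant would itself be good evidence that the nitrite fall reflects selective inhibition rather than cell loss.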